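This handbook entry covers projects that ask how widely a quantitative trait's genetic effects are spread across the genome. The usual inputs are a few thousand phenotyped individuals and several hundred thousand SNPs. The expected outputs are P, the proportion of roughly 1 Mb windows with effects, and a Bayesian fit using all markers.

1. Thin to about 50,000 evenly spaced SNPs before estimating P. The complete panel can drive P towards one, probably because crowded windows absorb noise. Removing markers leaves the true proportion unchanged.
2. Fit this pilot with a uniform prior on P, one shared effect variance and about ten SNPs expected per included window. If each window has its own variance, it can fall silent without being excluded, and P stalls where it began.
3. Start chains at 0.04 and 0.4 to expose dependence on the start. Question values near one even when chains agree, because they can share the same inflation.
4. Confirm recovery of a known P simulated on your genotypes, because the procedure has only limited simulation support and small datasets can still inflate. If it fails, thin further or present several assumed values.
5. Fix P at the pilot's posterior mean for the all-marker run, so that it cannot drift upwards. Keep the windows, expect two SNPs per included window and recalculate the variance prior.
6. Refit at the pilot's credible limits to see which conclusions depend on P.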